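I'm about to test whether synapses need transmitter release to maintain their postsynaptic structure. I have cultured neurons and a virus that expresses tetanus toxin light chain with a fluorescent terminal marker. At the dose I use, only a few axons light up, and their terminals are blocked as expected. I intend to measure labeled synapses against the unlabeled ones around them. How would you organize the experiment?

Add a matched virus carrying only the marker. Give each virus to separate sister coverslips on the same day, aiming for equally sparse labeling. Then compare labeled synapses with labeled synapses, always on unlabeled receiving cells, analyzing by coverslip within preparation.

Your planned controls could hide a real effect. Very little toxin is needed to cut VAMP2, so many completely dark terminals may also be blocked, and no fluorescence threshold will find them. Marker-only cultures contain no toxin. Compare overall firing as well, though this design alone cannot prove an effect is synapse-specific.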